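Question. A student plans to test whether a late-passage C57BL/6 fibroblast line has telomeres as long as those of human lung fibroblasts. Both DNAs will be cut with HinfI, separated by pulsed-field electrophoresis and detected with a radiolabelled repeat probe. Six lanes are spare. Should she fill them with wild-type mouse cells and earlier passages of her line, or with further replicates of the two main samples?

Model answer. She is treating the size of a whole object as the size of one portion. Whatever else is present then inflates the result, especially when the portion is small, and replication merely makes the inflated figure more precise. Chemists meet this when they take total iron as the mass of magnetic nanoparticles, although citric acid has etched much of it into forms that barely respond to a field.

Her equivalent of the etched iron is the DNA between the last HinfI site and the repeats. It amounts to roughly 10 kb in this strain and only a few in humans. She could therefore declare a match when the mouse tracts are far shorter.

She should choose the wild type and earlier passages, which let her remove the bias. After digestion, she should quantify the DNA fluorometrically and load equal amounts. Fitting mean fragment length M against total lane signal I, as M = S + kI, gives the subtelomeric length S. She should also run the short samples on a constant-field 0.7% gel to catch small fragments, then compare M − S with a separately corrected human value.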